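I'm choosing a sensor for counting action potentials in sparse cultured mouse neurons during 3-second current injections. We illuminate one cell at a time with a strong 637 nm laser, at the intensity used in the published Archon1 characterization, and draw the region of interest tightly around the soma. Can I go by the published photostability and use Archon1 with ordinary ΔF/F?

The usual approach is to trust published photostability, and its flaw is that the figures may not carry over to other recording conditions. With lamp or LED excitation and averaging over tissue, Archon1 can drift by several percent in seconds, possibly because background fluorescence fades.

You, however, are measuring single somata under a strong red laser, which is where those figures come from. Go ahead with Archon1 and expect little fading over 3 seconds. Take F0 just before the injection, calculate (F − F0) / F0, and count the spikes as usual.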